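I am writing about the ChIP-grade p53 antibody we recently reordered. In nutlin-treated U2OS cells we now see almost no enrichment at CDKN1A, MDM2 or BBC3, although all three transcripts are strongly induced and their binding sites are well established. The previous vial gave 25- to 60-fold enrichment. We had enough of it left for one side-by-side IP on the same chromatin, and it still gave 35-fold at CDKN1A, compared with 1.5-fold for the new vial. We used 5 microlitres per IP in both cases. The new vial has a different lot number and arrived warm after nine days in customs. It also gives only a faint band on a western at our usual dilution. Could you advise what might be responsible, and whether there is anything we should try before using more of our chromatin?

The new vial is almost certainly at fault. Your side-by-side IP shows that the chromatin and protocol work, and the faint western independently points to too little active antibody. I would request a replacement now.

There are three plausible causes, likeliest first:

1. The antibody was damaged in transit. Many antibodies tolerate nine days at room temperature, but sustained heat can denature them. The fix is a fresh shipment, ideally cold-packed from stock within your country.
2. The new lot is weaker, which is particularly common with polyclonals. Ask for your original lot, or another with ChIP validation data.
3. The new lot is more dilute, so 5 microlitres delivers less IgG. Compare the certificates of analysis and match by mass, typically 2 to 5 micrograms per IP. This alone is unlikely to explain such a large loss.

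Before using more chromatin, check the concentration and look for precipitate. Then run a western on nutlin-treated and untreated lysate at your usual antibody concentration and at fourfold higher. If correcting for a lower stock concentration restores the band, one small ChIP is worthwhile. Otherwise, set the vial aside. Only a properly shipped vial of the same lot will clearly separate heat damage from a poor lot, so ask the supplier whether they can test retained stock.

Send them both lot numbers, the tracking record, the western and the 35-fold versus 1.5-fold comparison, which make a strong case for a free replacement. If no good lot is available, the monoclonal DO-1 is well established for human p53 ChIP and works with protein G beads.

Meanwhile, keep your chromatin in single-use aliquots at minus 80 °C. Test the replacement on one aliquot with an IgG control, using CDKN1A and a negative region, and reserve more of that lot if it approaches your previous enrichment.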